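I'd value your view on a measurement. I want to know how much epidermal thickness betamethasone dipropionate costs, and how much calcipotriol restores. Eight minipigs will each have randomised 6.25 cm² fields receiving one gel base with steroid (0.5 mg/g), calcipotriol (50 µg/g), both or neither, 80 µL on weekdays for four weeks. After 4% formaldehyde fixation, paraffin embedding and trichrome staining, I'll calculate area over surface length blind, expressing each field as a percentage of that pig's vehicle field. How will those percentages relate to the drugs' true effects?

The gel base touches the epidermis first, and it need not be inert. Repeated application can hydrate, occlude or mildly irritate skin, thickening it somewhat. However, all four fields receive the same base and rubbing, so the comparison isolates what each drug adds. Only marked vehicle irritation, which the steroid would suppress, would seriously inflate the apparent atrophy. That is unlikely with a well-tolerated base and should show as redness or inflammation in the vehicle fields.

The gel can also carry drug elsewhere. At about 13 µL/cm², the application is generous, so fields need spacing and protection from smearing. Systemic transfer matters less: the two steroid fields together receive roughly 80 µg per dosing day, of which only a small fraction is absorbed into an animal weighing many kilograms. Appreciable thinning of the vehicle field by that route is improbable.

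Formaldehyde, alcohols, clearing agent and hot paraffin then shrink the tissue, perhaps by roughly 10 to 20% in linear dimensions. Shared shrinkage cancels in the ratio. To manufacture a 25% loss, steroid-treated epidermis would have to end up a quarter smaller than control through processing alone, which is implausible for similar cellular tissue processed together. Solvents also extract lipids and loosen the stratum corneum, so tracing should cover the viable epidermis in perpendicular sections. Trichrome marks the dermal boundary clearly, and area over surface length averages out the rete ridges.

The percentages should therefore track the true relative effects in this base well, even though absolute thicknesses will differ from those in life. The steroid's cost is 100 minus its percentage, and restoration is the combination minus the steroid value, in percentage points. The calcipotriol-only field shows how much of that may be independent thickening. With simultaneous dosing, restoration strictly means thinning prevented or offset.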